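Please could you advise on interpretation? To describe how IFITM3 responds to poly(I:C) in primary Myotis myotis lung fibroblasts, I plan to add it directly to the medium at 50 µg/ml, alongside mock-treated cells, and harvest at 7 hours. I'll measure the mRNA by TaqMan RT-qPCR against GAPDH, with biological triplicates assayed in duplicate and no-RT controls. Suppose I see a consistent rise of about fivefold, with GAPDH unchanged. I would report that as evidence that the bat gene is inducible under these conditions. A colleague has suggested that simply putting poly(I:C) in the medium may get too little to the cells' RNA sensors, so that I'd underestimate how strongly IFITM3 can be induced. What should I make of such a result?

The delivery concern has a real basis. Poly(I:C) added to medium mainly reaches endosomal TLR3, whereas transfection gives much better access to cytosolic MDA5 and RIG-I and might produce a larger response. To undermine the proposed claim, however, uptake would have to be too poor to produce measurable induction. A consistent fivefold rise shows that enough stimulus reached the cells, which is unsurprising at a generous 50 µg/ml. Limited delivery would affect the size of the response without creating a false increase.

Timing has a similar consequence. IFITM3 is induced largely through secreted interferon, so seven hours may precede its peak, but it is long enough for that signalling to begin. Stable GAPDH and clean no-RT controls would also argue against normalisation or genomic DNA artefacts.

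The result would support the intended interpretation: IFITM3 mRNA rises about fivefold relative to mock in primary Myotis myotis lung fibroblasts after seven hours with 50 µg/ml poly(I:C) in the medium. The gene is inducible under these conditions. Transfection, a dose series or a time course would be needed only to extend the claim to maximal inducibility.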